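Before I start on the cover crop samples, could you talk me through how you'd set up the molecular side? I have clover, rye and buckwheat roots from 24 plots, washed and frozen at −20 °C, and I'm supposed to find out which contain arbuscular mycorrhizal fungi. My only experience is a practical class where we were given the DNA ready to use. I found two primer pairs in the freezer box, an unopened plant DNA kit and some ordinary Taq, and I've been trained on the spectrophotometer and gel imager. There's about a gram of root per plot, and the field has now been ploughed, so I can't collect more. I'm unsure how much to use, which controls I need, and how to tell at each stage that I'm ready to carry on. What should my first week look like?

Spend the first week getting the method working on a few samples. Each extraction needs only 50 to 100 mg, so you have room for mistakes.

- On day one, look up both primer pairs. You need an AMF-targeted pair, such as AML1/AML2, because general fungal primers also amplify other root fungi. Find plant control primers and borrow known AMF-positive DNA.
- On day two, extract two clover, two rye and two buckwheat samples, plus a blank without tissue. Pool fine roots from across each sample, keep the remainder frozen, and grind thoroughly in liquid nitrogen.
- On day three, measure the DNA. Roughly 5 ng/µL or more and 260/280 near 1.8 are encouraging, but the real test is plant PCR. Test extracts with poor ratios before spending more root on replacing them, since compounds that absorb UV don't necessarily inhibit PCR once diluted. Try 1 µL, neat and at 1:10, in 25 µL reactions. Ordinary Taq is fine.
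- On days four and five, run the AMF PCR using published conditions, with the positive, extraction blank and water controls.

Extract the rest once the plant PCR works, the AMF positive gives the expected size and the blanks are clean. Clover should usually be positive, rye often, and buckwheat, generally a non-host, rarely.

Trust a negative only if that extract amplifies with plant primers, and sequence a few AMF bands to confirm their identity. Save some roots for ink and vinegar staining, which shows actual colonisation.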